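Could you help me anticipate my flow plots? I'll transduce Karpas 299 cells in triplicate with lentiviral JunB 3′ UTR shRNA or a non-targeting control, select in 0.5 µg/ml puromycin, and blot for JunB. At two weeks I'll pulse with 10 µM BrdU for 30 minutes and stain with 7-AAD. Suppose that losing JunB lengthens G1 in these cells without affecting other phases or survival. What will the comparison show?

Your pulse is short relative to the cell cycle, so it gives a snapshot of the fraction in each phase. Those fractions roughly follow the share of the cycle each phase occupies. If G1 lengthens, the S and G2/M fractions both fall, even though those phases take just as long as before.

The shRNA could also silence partly matching transcripts, and a non-targeting control would not reveal that. To erase or reverse the pattern, though, an off-target effect would have to rival the JunB effect and oppose it, and nothing here suggests that. It matters more for attributing the result, which you can secure with a second hairpin or with JunB cDNA lacking the 3′ UTR.

Two weeks also gives cells with weaker knockdown time to gain ground. Puromycin removes untransduced cells but does not guarantee strong silencing. This would usually shrink the difference without reversing it, and a blot taken at the time of the pulse will show whether substantial knockdown has persisted.

You should see the usual BrdU horseshoe in both groups, with the knockdown showing more cells in the BrdU-negative G1 cluster, fewer in the BrdU-positive arc, and a slightly smaller G2/M population. As a rough illustration, ignoring the bias towards young cells in a growing culture, a 30-hour cycle with 12 hours in G1, 14 in S and 4 in G2/M gives about 40%, 47% and 13%. Extending G1 to 22 hours changes that to 55%, 35% and 10%. The arc should be about as bright as in controls, because cells in S phase still replicate normally, and the 7-AAD peak positions and sub-G1 fraction should be unchanged. The knockdown cultures will also expand more slowly.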